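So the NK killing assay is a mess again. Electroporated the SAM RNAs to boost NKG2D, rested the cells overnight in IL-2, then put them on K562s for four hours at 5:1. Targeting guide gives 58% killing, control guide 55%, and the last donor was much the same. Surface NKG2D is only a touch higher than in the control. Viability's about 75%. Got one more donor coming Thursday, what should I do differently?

With NKG2D barely raised, you haven't really tested its effect on killing yet. I'd spend Thursday's donor on confirming activation. There are three likely problems, in this order:

1. Overnight is probably too early, since the activators must be translated before new receptor can accumulate. Measure KLRK1 transcript at 24 hours and surface NKG2D at 24, 48 and 72 hours, with killing at 48 and 72.
2. There may be little headroom. NKG2D is already abundant and IL-2 raises it, so compare your usual dose with about 20 IU/mL. K562s also trigger other receptors, including NKp30, so run 5:1, 2:1, 1:1 and 0.5:1, with NKG2D-blocking antibody and an isotype control.
3. Delivery or the guide may be weak. Include GFP mRNA and, if available, a validated SAM guide and pooled KLRK1 guides.

Poor GFP points to electroporation, while good GFP with a failed validated guide points to the SAM RNAs. If only KLRK1 fails, change guides. If transcript rises without surface protein, DAP10 may be limiting, and NKG2D plus DAP10 mRNA is your fallback.

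If you have spare NK cells, try the blockade before Thursday. Should it barely reduce killing, switch to a more NKG2D-dependent readout, such as P815 cells coated with anti-NKG2D. Your viability is workable, but set ratios by live counts.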